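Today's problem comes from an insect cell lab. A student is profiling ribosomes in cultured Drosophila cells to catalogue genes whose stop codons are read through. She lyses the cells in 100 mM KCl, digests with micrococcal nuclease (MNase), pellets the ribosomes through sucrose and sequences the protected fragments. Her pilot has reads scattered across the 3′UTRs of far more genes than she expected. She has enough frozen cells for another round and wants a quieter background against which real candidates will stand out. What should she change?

Most of us would raise the salt to 350 mM, hoping to knock off whatever isn't translating. Expect that to make her background worse. These 3′UTR fragments tolerate salt, but nuclease destroys them more easily than coding footprints. High salt probably shelters them by slowing MNase, though that is unproven. With mild digestion at 350 mM, they can reach a fifth or a quarter of mRNA footprints. So think of salt as one of your digestion settings.

First, choose for the goal. She should stay at 100 mM and digest harder, say with sixfold more enzyme for 2.5 hours, or try RNase I. High-salt MNase is also a poor choice for seeing reading frames.

Second, split one lysate and titrate the enzyme at each salt concentration under consideration, since equal units need not cut equally. If a salt difference vanishes at matched digestion, enzyme activity probably caused it.

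Third, judge digestion by sucrose gradients, footprint lengths and the share of 18S rRNA reads. RNase I is no neutral referee, because it favors short transcripts relative to MNase and can damage small subunits in high salt.

Fourth, divide 3′UTR reads by all mRNA reads. For genes with at least 100 reads, compare that fraction with 3′UTR length divided by transcript length. Length alone can explain much of the variation.

Fifth, look at the pattern. Short fragments that fade gradually and carry on past downstream stops argue against readthrough.

Sixth, test their origin. Purify tagged ribosomes, search for binding-protein motifs, and add foreign RNA before digestion to reveal binding after lysis. Even ribosome association would not prove translation.

The evidence is thin, and laboratories have had mixed results, so she should measure the salt effect in her own cells before committing the rest.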